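A volunteer lies in a scanner, listening to everyday sounds. We play those sounds to a neural network and ask which layer best matches her auditory cortex. New volunteers give much the same answer. But switch to a metric that weights the network's features differently, and another layer wins.

Now picture a simulation of a cyclic peptide. You run it repeatedly and keep getting one shape. It can still be wrong, because escaping it requires two backbone angles to flip together, which none of your runs achieves. In both examples, repetition leaves untested whatever the repeats have in common.

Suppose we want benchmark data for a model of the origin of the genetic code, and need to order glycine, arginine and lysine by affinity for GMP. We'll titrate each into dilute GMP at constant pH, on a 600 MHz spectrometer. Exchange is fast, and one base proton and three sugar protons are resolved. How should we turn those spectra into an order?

Choosing a proton is like choosing the brain metric, and refitting its curve is like rerunning the peptide. You can get a reproducible order that another proton reverses, and then reject a model on the strength of your choice of peak. Here, though, we don't know why the disagreement arises, or which proton is right.

We do know that wild Kd values often come from tiny or almost straight curves. So don't give the four protons equal votes. Fit each alone, as a diagnosis. Then rank by one shared Kd per amino acid, with the individual values on show, unless large, saturating shifts disagree. Those you must report separately.

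Next, drop each proton in turn, and offer as benchmarks only the orders that hold. Because pooling is unvalidated for amino acids with nucleotides, confirm those orders with a second technique.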